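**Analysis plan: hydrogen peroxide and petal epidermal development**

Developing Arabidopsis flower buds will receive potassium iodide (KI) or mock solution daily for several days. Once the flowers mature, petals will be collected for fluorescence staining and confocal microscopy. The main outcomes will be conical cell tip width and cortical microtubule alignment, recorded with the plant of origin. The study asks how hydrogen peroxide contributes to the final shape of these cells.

**Treatment verification.** Sibling petals will be stained with CM-H2DCFDA for H2O2 or dihydroethidium (DHE) for superoxide. Confirming peroxide depletion alone is insufficient, because repeated KI can raise the superoxide signal. A 5 mM n-propyl gallate group will test whether DHE responds to superoxide scavenging.

**Acquisition.** Measurements will cover the mid-blade adaxial surface at stage 14, when both signals normally peak. To avoid saturation, gain will be established on KI samples for DHE and on mock samples for CM-H2DCFDA, checked across groups, and held constant.

**Calculation.** For each dye, R equals background-subtracted treated intensity divided by background-subtracted mock intensity. For KI, we predict R below one with CM-H2DCFDA and above one with DHE. Evidence for the rise rests on images, and results across laboratories are mixed, so its direction and size will be determined here. Both dyes are relative indicators with imperfect specificity.

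**Interpretation.** If the signals move in opposite directions, both changes will be reported. Shape and microtubule effects will be described as consistent with reduced H2O2, increased superoxide or their combination, without naming either as the cause.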